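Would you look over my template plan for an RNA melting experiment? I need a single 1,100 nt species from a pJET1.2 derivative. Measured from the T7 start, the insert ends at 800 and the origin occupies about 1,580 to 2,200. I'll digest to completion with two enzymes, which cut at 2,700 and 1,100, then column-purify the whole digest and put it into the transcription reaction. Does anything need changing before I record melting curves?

Your plan can stay as it is. Backbone sequence can cause trouble when T7 polymerase travels across the replication origin: on a pJET1.2 derivative cut only beyond it, roughly half of the transcripts can end inside it. Your cut at 1,100 ends the template about 480 bp before that region. The origin will still be in the tube, but on a separate fragment from the T7 promoter, so the cut at 2,700 has no bearing on your RNA's length.

Run a little of the digest on agarose to confirm complete cutting, as you normally would. Clean up both fragments together, since there is no need to isolate the one carrying the promoter. Transcribe under your usual conditions, treat with DNase to remove both DNA fragments, and purify the RNA. Then confirm its size and integrity on your routine denaturing gel.

Exchange the 1,100 nt RNA into your melting buffer and go ahead with the curves.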